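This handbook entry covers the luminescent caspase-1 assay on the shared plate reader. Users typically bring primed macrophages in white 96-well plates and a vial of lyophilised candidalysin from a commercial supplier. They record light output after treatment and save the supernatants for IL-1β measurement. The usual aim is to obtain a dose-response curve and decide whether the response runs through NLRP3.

1. Dissolve the dry peptide in neat DMSO, at 302 µL per net mg, to give 1 mM. This step matters most. The customary water stock can consist largely of microparticles, which lower apparent potency and can activate NLRP3 when ingested. The reader cannot tell what triggered the caspase.
2. Make 100× doses in DMSO, dilute them 1:50 in serum-free medium, and add 50 µL to 50 µL of culture. This keeps DMSO at 1%. Match the controls and confirm that the cells tolerate it.
3. Cover 0.1–10 µM over three hours, sampling closely at 1 µM and below. Measure LDH and IL-1β too, since heavy killing may depress cytokine output.
4. Inspect spare dilutions in a clear plate at 200× beside vehicle, because particles are easily missed in white plates.
5. Compare DMSO and water preparations after one hour with 2 µM MCC950, using nigericin to show that the inhibitor works. Suspect an artefact if only particulate material is inhibited. Results differ among laboratories, so run this check for each new cell type.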